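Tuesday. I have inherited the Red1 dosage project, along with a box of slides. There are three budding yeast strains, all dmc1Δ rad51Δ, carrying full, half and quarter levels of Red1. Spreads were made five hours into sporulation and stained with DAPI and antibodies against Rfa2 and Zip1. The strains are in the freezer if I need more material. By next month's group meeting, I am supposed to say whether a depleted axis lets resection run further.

The obvious move is to total Rfa2 per nucleus. But I would be counting the big RPA clumps in DAPI-poor gaps, which get more frequent as Red1 drops. Since rad50S cells have them without resecting, I cannot call that signal resected DNA. Background subtraction will not remove it.

So I need fresh spreads with a rad50S partner for each dosage. A break-free control might miss clumps that need breaks. I will check spindles and sample before prophase exit, since quarter-Red1 cells fail to arrest.

I will fix area and DAPI cutoffs on rad50S, then score at least 100 Zip1-positive nuclei per strain blind. Each gets two entries: whether it has clumps, and background-subtracted intensity on chromatin outside them, with holes unfilled. Discarding clumpy nuclei would filter my strains unequally. The masking is unproven, so I need rad50S near baseline and differences that withstand shifted cutoffs.

My actual answer must come from a hotspot Southern. I will divide the bands above the parental fragment by lane signal and subtract time zero.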